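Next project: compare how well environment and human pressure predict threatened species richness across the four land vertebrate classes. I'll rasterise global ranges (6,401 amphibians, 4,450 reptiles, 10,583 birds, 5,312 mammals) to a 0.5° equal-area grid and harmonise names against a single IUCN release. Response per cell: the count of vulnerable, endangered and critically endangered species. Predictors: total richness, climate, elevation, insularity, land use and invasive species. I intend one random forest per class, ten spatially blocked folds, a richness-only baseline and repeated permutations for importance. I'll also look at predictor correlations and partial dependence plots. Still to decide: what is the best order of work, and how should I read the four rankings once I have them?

Names must match before ranges and categories are joined, and all models need the same folds to be comparable. Threatened counts rise with total richness, so the informative quantity is improvement over that baseline.

Data deficient species go uncounted, particularly among tropical amphibians and reptiles. To overturn the broad rankings, they would need to create a different geography of threat across many cells. Most have small ranges in regions already rich in threatened species, so they should mainly deepen existing hotspots. I'll keep the response as defined.

Correlated predictors share importance, so groups will be easier to interpret than single variables.

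The order is to harmonise names, rasterise, check correlations, fix the spatial folds, fit baselines and full forests, permute predictors singly and in groups on held-out blocks, and then inspect partial dependence. I'll read each ranking as predictive importance for currently listed species, without implying cause, and treat ranks that swap between folds as ties. Across classes, I'll compare gain over baseline and the relative contributions of environment and human pressure.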